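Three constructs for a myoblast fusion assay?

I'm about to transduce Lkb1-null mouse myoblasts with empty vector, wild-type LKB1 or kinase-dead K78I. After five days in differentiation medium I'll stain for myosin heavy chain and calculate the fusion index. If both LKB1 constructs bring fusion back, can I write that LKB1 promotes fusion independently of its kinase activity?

Best answer: Not from those three lines. Despite its label, K78I is reported to have roughly a tenth of normal activity, and it can restore some LKB1 functions while looking null for others. Any fusion it restores could therefore still be catalytic.

Make a fourth line with the inactive D194A allele, and compare the constructs at equal LKB1 protein levels. If wild type and K78I rescue but D194A doesn't, that suggests that weak activity is enough. If D194A rescues as well, you have support for writing "kinase-independent."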